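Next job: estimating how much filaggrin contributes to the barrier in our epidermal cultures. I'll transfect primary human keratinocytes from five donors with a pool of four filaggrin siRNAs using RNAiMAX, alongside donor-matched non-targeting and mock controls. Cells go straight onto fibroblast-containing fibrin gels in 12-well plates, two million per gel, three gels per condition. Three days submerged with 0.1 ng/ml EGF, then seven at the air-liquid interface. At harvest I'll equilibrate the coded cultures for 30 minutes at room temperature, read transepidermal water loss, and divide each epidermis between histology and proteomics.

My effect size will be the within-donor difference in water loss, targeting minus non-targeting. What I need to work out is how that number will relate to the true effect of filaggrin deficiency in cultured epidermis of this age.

The link between your number and the true effect depends mostly on whether knockdown lasts while the granular and cornified layers form. A single siRNA dose can fade within a week in rapidly dividing cells, largely through dilution. Here, though, two million cells on roughly 4 cm² is already confluent, EGF is low, and airlift drives differentiation. Substantial dilution would take several rounds of division, whereas many of the cells making filaggrin will have divided little since transfection. In such cells silencing can last well beyond ten days, and the stratum corneum you measure was built in the days before harvest. Recovery is therefore unlikely to hide the effect.

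Knockdown will also leave some filaggrin. That matters if you mean complete absence, but a substantial reduction is itself a fair model of deficiency. Your proteomics will show its depth in each donor, and the histology should show whether keratohyalin granules are depleted.

I would take the within-donor difference as a reasonable estimate of the effect of partial filaggrin deficiency in ten-day cultured epidermis, with a positive value meaning a leakier barrier. I would not expect serious underestimation from the siRNA wearing off. Report it alongside the measured reduction in filaggrin, without scaling it up to a null, whose effect could be larger and need not be proportional.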